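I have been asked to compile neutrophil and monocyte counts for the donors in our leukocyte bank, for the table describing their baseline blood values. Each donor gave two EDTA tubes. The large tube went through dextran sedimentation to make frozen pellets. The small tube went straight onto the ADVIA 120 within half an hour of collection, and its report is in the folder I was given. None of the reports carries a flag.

Seeing dextran and an ADVIA in the same protocol makes me pause. When leukocytes have been sedimented or separated on a gradient, the neutrophils release some myeloperoxidase. An analyser that classifies by that enzyme then counts some of them as monocytes. For such a suspension I would keep only the baso-channel total and get the cell types from a cytospin or flow cytometry.

But which tube produced these reports? It was the small one, measured fresh with nothing done to it. Those cells never met dextran or a centrifuge, and what happened to the other tube cannot affect them. This is the sample the analyser was designed for, and my table is about the donors' circulating cells.

So I will use the automated differentials as reported. I will confirm the donor identifiers and that day's routine quality control, then copy the absolute neutrophil and monocyte counts. Where I need to calculate one, it is the total leukocyte count multiplied by the fraction. The column heading will say that these are whole-blood values.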